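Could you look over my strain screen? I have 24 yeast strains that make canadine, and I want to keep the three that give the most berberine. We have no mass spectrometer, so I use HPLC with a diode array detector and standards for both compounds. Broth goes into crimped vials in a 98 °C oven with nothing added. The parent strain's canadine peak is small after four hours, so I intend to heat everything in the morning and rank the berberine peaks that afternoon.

Timing the oven by the shrinking canadine peak is the usual choice, but it would rank your strains on unfinished reactions. That peak disappears at the first step of a four-electron oxidation, and berberine arrives much later, probably through partly oxidized intermediates. Heating for 36 hours can give about four times the berberine you would see at four.

Inject every broth unheated to obtain starting canadine (S0) and berberine (P0) in molar units. For the parent and a few contrasting strains, fill replicate vials to the same level and pull them at 4, 12, 24, 36 and 48 hours. Choose a screening time after which berberine (P) stays constant, within replicate error, for many hours. Confirm that plateau for your finalists, since 36 hours is only a planning figure and your vials may behave differently.

Rank on final berberine, and report (P − P0)/S0 beside it so that heating gets no credit for product already present. This net yield can range from about a third to 80%, so starting canadine alone cannot settle the ranking.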